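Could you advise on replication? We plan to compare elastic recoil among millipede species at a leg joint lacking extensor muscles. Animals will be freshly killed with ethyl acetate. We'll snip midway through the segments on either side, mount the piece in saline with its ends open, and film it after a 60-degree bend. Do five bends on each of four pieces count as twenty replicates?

Shortened muscles are the usual concern, but your unfixed, vapor-killed animals will be flaccid.

You are also treating separation from the body as a complete shutdown of one force. Such shutdowns can leave a working remainder, whose effect gets credited to something else. A whole detached millipede leg, for instance, probably traps blood behind its narrow base, so that bending builds pressure and the rebound passes for elasticity. That requires a compartment able to hold fluid, however, and your pieces are open on both sides of the joint.

Go ahead and read prompt recoil as elastic. Average the five bends for each piece, then any pieces that come from the same animal, and compare species with animals as your replicates. Twenty films from one millipede count once.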